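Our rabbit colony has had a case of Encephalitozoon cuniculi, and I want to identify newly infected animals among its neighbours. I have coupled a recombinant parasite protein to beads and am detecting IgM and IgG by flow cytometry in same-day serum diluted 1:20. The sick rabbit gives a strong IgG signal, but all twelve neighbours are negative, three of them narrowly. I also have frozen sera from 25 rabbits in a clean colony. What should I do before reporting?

Retest the neighbours with complement inactivated. In fresh serum, complement can mask bead-bound antibody from the secondary, so a new infection may read negative while your sick rabbit stays positive. Signal losses can be two- to tenfold in mice, but results differ among laboratories and species, so verify the effect in rabbits.

Warm one aliquot of each serum, including the clean ones, at 56°C for 30 minutes before dilution. Assay it beside an untreated aliquot at 1:20, 1:40, 1:80 and 1:160 for each isotype. Look for a heated-to-untreated signal ratio well above that of clean animals. Dilution alone may uncover abundant IgG, but it can leave weak early IgM invisible.

Give every isotype, treatment and dilution its own threshold, the clean sera's mean plus three standard deviations, because heat can increase background. Include antigen-free beads. If heating separates weak positives better, use it throughout, starting with 1:20. Otherwise, leave it out. Describe animals still below threshold as having no antibody detected under these conditions.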